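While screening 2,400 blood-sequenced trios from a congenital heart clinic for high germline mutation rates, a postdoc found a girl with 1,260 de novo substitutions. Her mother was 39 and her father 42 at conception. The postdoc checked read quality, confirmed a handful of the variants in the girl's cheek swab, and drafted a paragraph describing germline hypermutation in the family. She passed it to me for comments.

As drafted, the paragraph may assign a mutation disorder to parents whose germlines are normal. The swab shows that the girl carries the variants, but it cannot show that they are new. A somatic deletion in most of one parent's blood cells would conceal hundreds of alleles that the parent passed on in the usual way.

I would request three things. The most important is a positional plot of her calls, because concealed inheritance occupies a single chromosomal stretch and hypermutation covers the genome. Next, within any such stretch, compare the proportion of heterozygous genotypes in each parent with the rest of the cohort. A sharp deficit, accompanied by scattered alternate reads, identifies the parent. Any further tissue testing should be done on that person. Finally, count again outside the stretch, and withdraw the claim if parental age explains the total.

If this trio proves artifactual, remove it and refit the identity-link negative binomial regression on both parental ages. Test studentized residuals against a t distribution with N − 3 degrees of freedom at P < 0.05/N, where N counts the retained trios. Such an extreme value could be hiding real, smaller outliers.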